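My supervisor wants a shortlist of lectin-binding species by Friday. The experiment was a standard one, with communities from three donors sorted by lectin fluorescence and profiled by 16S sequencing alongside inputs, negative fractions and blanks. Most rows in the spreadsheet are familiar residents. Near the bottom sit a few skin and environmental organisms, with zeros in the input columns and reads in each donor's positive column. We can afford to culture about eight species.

Those bottom rows recur in every donor's positive fraction despite having no input reads. That is how a rare binder would look after the sorter had concentrated it. Their names tempt me to delete them, but a name only raises doubt about where a cell came from, which leaves open whether it binds.

Reagent DNA could recur too, so I will first demote any with comparable levels in the blanks or in negative fractions of matched cell number. The survivors get some of my eight places. I will keep them out of the enrichment ranking, where an invented denominator would decide their position, and fill the remaining places with high-scoring residents. There is too little evidence to say which group will do better, so I should try both.

Each pure culture will be stained at the sorting concentration, with and without competing sugar, plus a 10 mM EGTA condition for a calcium-dependent lectin. Only blockable staining counts. Any bottom-row species that passes will be described as a binder detected only after sorting.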